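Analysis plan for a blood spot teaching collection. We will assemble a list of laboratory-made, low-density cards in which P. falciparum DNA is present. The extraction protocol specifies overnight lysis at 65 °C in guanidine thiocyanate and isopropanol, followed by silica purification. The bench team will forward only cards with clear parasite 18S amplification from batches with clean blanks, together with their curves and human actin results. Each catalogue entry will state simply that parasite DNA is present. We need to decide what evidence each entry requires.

Overnight lysis in this buffer at 65 °C is a problem when a negative parasite result has to be believed. In low-density spots it can leave parasite DNA undetectable while the actin signal improves, making a missed positive look valid. Every card in this analysis, however, will have clear parasite amplification and clean batch blanks, and the only claim is presence. A loss of signal does not undermine a signal that was clearly detected. The results will therefore be read in the ordinary way.

1. Match each card's identifier to its extract, extraction batch and qPCR well. Resolve any mismatch against the bench records before continuing.

2. Confirm that the extraction blank and the no-template control for that batch show no parasite amplification. A record forwarded in error with a contaminated blank will be returned to the bench team.

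3. Inspect the 18S curve and confirm that it meets the laboratory's existing criteria for a clear positive. The same criteria will apply to every card, and ambiguous traces will not qualify.

4. File the actin result with the record as routine extraction information. The catalogue entry will rest on the parasite curve and the clean blanks.

5. Enter each qualifying card as containing P. falciparum DNA, along with its batch, extraction conditions and run date, so that users can trace the evidence.

6. Keep the wording to presence. The catalogue will give no density estimates and will make no statement about cards that were not forwarded.

7. Have a second reader check the entries against the source files, then report the final list and the number of cards on it.

Repeating these extractions with a shorter incubation would consume punches to answer a question that is already settled. We will accept every qualifying card as positive without re-extraction and keep the remaining material dry for the collection.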